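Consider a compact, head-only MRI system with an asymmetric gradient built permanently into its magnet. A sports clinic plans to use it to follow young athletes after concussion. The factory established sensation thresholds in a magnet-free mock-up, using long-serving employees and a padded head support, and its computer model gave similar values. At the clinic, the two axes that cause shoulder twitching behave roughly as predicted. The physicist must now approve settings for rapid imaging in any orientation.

Approval should wait for the third axis. Built-in asymmetric coils share the weakness of removable ones: the left-right field can stimulate the face, where thresholds depend especially strongly on age and insertion depth. One centimeter footward may add around 20 mT/m. Older employees lying slightly too far out can thus make this axis look tolerant while changing the others much less. A model that matches the mock-up does not exclude this.

Measure left-right thresholds in the finished scanner, in 20–30 volunteers of the athletes' ages. Use the clinical RF coil at deepest insertion, and image the glabella's offset from isocenter. Find the onset and site of sensation at several rise times. Repeat 2 and 4 cm footward, since a slope drawn from a single coil may not transfer.

Regress all yes-or-no responses, nonresponders included, as logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ. Here τ and G denote zero-to-peak rise time and amplitude, and φₖ denotes mean-centered age and offset. Half of people feel G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2, so choose limits beneath its value for young, fully inserted patients.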